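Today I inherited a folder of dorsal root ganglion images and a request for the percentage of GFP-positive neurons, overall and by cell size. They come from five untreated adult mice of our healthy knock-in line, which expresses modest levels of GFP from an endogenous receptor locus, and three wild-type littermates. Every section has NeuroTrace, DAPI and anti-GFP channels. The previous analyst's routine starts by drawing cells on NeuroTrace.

My first question is whether a green neuron is as likely to be outlined as any other. That can fail after a large intrathecal dose of AAV9-GFP, when some intensely fluorescent neurons lack Nissl staining and some neurons give way to satellite cell nodules. Overexpression may be responsible, with possible contributions from immunity or the vector preparation. With that material, I would go back through the GFP images for omitted cells and have the damage graded.

These animals are an untreated, healthy knock-in line making modest amounts of GFP. None of those causes is present, so I will keep the existing routine.

I will start by having the filenames coded, and by choosing regularly spaced sections from matching spinal levels so that I do not meet the same cell twice.

Next I will switch off GFP and trace every NeuroTrace-stained neuron whose nucleus is visible. DAPI will help me confirm nuclei and leave out the small glial cells around each cell body. I will save the outlines before looking at the green channel.

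Then I will measure mean GFP intensity and diameter for each outline. The wild-type sections went through the same antibody staining, so after decoding they will supply one background cutoff for the whole set. That cutoff deserves most of my care, because modest expression puts some real positives close to background.

For each mouse I will calculate 100 × P/N, with N being all traced neurons and P those above the cutoff. I will repeat this for small and large neurons, dividing them at about 22 µm diameter.

Finally, I will plot the five animals individually with their mean and spread, and label the values as percentages of nucleated neuronal profiles.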